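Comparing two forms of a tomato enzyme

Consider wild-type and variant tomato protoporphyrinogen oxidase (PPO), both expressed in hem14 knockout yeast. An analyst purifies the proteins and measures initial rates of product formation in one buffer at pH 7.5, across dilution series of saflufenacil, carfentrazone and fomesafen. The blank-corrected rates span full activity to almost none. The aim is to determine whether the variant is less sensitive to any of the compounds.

When the readout is yeast growth, herbicides must reach PPO inside living cells. Each then needs its own medium pH, doses can run to hundreds of times the enzyme IC50, and fomesafen may fail altogether.

Here the proteins are purified, so no cell stands between inhibitor and target. The single buffer and ordinary concentration range are appropriate. Express each rate relative to its solvent control, fit the dose-response curves, and divide the variant's IC50 by the wild type's. A ratio reliably above one across replicates indicates reduced enzyme sensitivity to that herbicide.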